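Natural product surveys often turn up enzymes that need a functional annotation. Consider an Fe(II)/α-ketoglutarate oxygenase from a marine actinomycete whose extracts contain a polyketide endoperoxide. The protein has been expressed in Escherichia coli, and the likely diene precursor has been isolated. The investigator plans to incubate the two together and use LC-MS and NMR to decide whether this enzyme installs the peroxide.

Begin with no added iron. The customary supplement far exceeds what the protein binds, and free Fe(II) can break an O–O bond and trigger rearrangement. The resulting isomer has the predicted mass and may give excellent NMR spectra, leading to a convincing but wrong annotation.

Purify the enzyme without chelators so that it keeps its metal. Incubate about 10 µM enzyme with 250 µM precursor, 2.5 mM α-ketoglutarate and 4 mM ascorbate in 50 mM Tris-HCl, pH 7.5, at 30 °C, sampling up to 2.5 hours. Add 100 µM FeSO₄ only to a parallel tube. Quench without acid and compare retention times at each candidate mass.

If iron replaces one peak with another of equal mass, scale up the unsupplemented reaction for NMR, and support the assignment by hydrogenolysis, which should add 2.016 Da. Evidence for this artifact in enzyme assays is limited, so check whether Fe(II) and ascorbate alone isomerize your product. An inactive preparation can be loaded with iron and desalted. If both tubes give the same products, supplement normally.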